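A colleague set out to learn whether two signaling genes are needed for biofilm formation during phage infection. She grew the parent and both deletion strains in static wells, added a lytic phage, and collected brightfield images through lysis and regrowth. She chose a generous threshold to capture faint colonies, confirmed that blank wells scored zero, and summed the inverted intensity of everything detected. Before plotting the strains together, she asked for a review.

Most people would start with a generous threshold and clean blanks, as she did. However, lysis can leave matrix-deficient strains with large aggregates that are absent from wild type. Her threshold would count these as biofilm, which could hide or even reverse a defect. Blanks cannot reveal them, and uninfected wells may not either.

She should grow a strain lacking essential matrix synthesis genes alongside the others, with and without phage, for the full run. Her signaling mutants cannot fill this role because they may retain some matrix. Whatever the infected null forms defines what to exclude.

After inversion, local contrast normalization, blurring, fixed thresholding, and median filtering, she should compare object areas. If null aggregates are larger than mature wild-type colonies, she can place one upper limit between them for all wells, sum the retained intensity, and report aggregates separately. Overlapping sizes call for matrix labeling.

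This filter has narrow support, so she should check that held-out null wells score near zero, real colonies survive, and a matrix stain supports her ranking.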